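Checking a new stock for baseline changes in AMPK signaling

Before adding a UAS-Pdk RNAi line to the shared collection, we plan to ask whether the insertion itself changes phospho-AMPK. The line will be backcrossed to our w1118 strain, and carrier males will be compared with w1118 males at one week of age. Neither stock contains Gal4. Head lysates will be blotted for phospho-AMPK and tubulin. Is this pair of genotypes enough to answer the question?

Yes, it is. Hairpins need an extra control when nSyb-Gal4 drives them, because even one with no fly target then roughly doubles phospho-AMPK in young male heads. An undriven hairpin does not cause that rise. These flies have no Gal4, so the background strain is the proper reference.

1. Complete the backcrossing before collecting flies, so that other differences between the stocks are not mistaken for an effect of the insertion.
2. Rear both genotypes on the same food at the same density, because AMPK responds to nutritional state.
3. Collect several independent batches of age-matched males and freeze them promptly, because phosphorylation can change during handling.
4. Run both genotypes on each gel and divide phospho-AMPK by tubulin, so that transfer and loading differences do not distort the comparison.
5. Compare carriers directly with w1118 across the batches, because the insertion is the variable being tested.

Record any reproducible difference as a property of the undriven insertion line, and go ahead with these two genotypes.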